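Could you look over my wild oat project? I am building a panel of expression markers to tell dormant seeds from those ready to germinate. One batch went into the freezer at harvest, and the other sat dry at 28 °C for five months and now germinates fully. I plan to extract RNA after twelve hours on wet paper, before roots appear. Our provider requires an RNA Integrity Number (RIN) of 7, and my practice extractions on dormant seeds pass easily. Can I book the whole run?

Extract some stored seeds before you book. Your practice runs only tell you about the dormant batch. A few warm, dry months can take about two units off the RIN even when every seed germinates, so a dormant score of 8.5 would suggest roughly 6.5. That estimate comes from limited evidence in red rice, and wild oat needs its own measurement.

Process several replicates of both batches together. If the stored ones sit consistently lower while the dormant ones stay intact, treat that as an effect of storage. Neither re-extraction nor a few more hours on wet paper is likely to fix it. Suspect your technique if the controls also fall, the replicates are erratic or the values are far under 6.

If the gap appears, ask the provider to accept scores around 6 and use the same tolerant library preparation throughout.

For your panel, the danger is selecting markers of storage damage. RIN and dormancy would change together, so correcting for one can remove the other. Add seeds from both batches held moist for several days, too cold to germinate, to get a second low-RIN group. A marker that shifts in only one stored group is harder to blame on degradation alone, though it still needs validation.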